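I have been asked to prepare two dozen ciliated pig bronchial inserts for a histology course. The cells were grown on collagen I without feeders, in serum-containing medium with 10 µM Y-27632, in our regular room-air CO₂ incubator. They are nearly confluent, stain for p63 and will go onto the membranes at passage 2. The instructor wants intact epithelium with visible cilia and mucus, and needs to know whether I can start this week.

Does anything in their history argue against starting? Room-air expansion becomes a problem when pig airway cells are kept in this system for a long time. Around passage 30 they still look fine, yet nearly always come off the membrane after airlift, which is why a long expansion belongs at 2% O₂ from isolation. Mine will be seeded at passage 2 with Y-27632 present. At that stage expansion oxygen makes little difference, so I have no reason to isolate again or borrow a low-oxygen incubator.

I will plate 200,000 cells/cm², wait two to four days for a closed sheet, and then give differentiation medium from underneath only. The plates will stay in the regular incubator, and the inhibitor will stay in the medium.

Over at least three weeks I will make my normal resistance checks, multiplying the blank-corrected ohms by membrane area. Then I will stain spare inserts for cilia and for mucins before fixing the rest. I can tell the instructor that seeding will go ahead this week.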